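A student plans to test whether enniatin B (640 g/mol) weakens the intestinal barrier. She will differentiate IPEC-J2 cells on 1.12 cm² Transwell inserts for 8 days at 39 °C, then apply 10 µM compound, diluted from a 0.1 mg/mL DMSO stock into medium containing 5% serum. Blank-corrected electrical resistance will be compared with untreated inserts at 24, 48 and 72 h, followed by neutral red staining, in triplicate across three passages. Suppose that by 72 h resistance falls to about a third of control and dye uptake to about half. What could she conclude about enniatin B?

Resistance reports how well the monolayer restricts ion flow, while neutral red uptake reflects living cells with functioning lysosomes. A fall in both suggests that the barrier failed alongside substantial cell injury. To attribute that to enniatin B, the compound must be the only meaningful difference between treated and control inserts.

The stock concentration decides whether it is. At 640 g/mol, 0.1 mg/mL is about 156 µM. Reaching 10 µM takes only a 15.6-fold dilution, so the dosing medium contains 6.4% DMSO, compared with the usual 0.1–0.5%. Three days at that level can itself damage membranes, loosen junctions and kill epithelial cells, and could plausibly account for the whole of both changes. The untreated inserts receive no DMSO, and repeating across three passages simply repeats the imbalance.

Enniatin B is an ionophore and may have contributed, but these readings cannot separate its share from the solvent's. Adding a 6.4% DMSO control would reveal the solvent damage, although the compound would still be tested on injured cells. She should instead prepare a 10 mM stock (6.4 mg/mL), giving 0.1% DMSO, include a matched vehicle control, and test several doses to see whether resistance falls while viability is preserved.

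For now, she can conclude only that enniatin B in 6.4% DMSO damaged the monolayers. She cannot conclude that enniatin B itself either weakens the barrier or kills these cells.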